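Dear Mara,

The junction protein claudin-23 weighs about 32 kDa, yet on blots of colon cells it can appear near 130, probably because it stays clumped in detergent. Trim the membrane to the expected size and you throw the evidence away. You must probe the whole lane and see which band fades on knockdown.

Any boundary drawn around the familiar form of a thing hides its other forms. Now for your project.

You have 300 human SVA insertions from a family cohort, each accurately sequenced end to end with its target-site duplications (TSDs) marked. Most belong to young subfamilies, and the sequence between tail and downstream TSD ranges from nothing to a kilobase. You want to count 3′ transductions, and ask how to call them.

The customary 30 bp minimum would be your scissors, and demanding a unique genomic match would make a second cut. Both would lower your count. Unlike a high band, though, a tiny segment cannot simply be found by searching more widely, since it matches everywhere by chance.

Real SVA transductions run down to about 9 bp and are often just the parent's TSD. Keep them, narrow the possible parents by subfamily and shared variants, and require the extra bases to match directly after a parent's tail. Leave unmatched ones unresolved. When a long segment hits several loci, strike out those followed by poly(A) or enclosed with an SVA in one TSD pair. They are probably fellow transduced copies, and the origin lacks those marks.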